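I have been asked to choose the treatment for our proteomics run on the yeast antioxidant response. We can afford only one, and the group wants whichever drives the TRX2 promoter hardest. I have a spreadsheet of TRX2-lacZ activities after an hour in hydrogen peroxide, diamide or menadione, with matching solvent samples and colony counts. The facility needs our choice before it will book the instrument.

My choice rests on a ranking these activities could scramble. Each oxidant may damage β-galactosidase to a different extent, hiding induction in a way that solvent samples and colony counts cannot expose. I will choose by TRX2 mRNA, measured by quantitative RT-PCR against a steady reference. Before trusting the spreadsheet, I need to incubate untreated LacZ extract with each dose, and also treat cells carrying a constitutive fusion. An activity value counts only if the extract matches its solvent control and the constitutive fusion's activity keeps pace with its lacZ mRNA.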